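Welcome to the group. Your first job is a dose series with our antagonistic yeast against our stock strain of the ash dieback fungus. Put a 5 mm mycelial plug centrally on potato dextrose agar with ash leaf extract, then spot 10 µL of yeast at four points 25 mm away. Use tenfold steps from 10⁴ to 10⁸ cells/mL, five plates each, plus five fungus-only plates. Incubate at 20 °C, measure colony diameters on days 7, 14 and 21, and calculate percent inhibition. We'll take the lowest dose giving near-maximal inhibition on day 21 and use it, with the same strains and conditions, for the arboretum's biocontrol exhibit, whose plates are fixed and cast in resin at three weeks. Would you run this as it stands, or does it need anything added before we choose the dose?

Let's see whether anything could lead us to the wrong dose. The ash leaf extract is there to support the fungus, but it may also feed or inhibit the yeast, and the rich agar may favor antagonism that would never happen on a tree. That would matter if we were predicting field control. Our exhibit uses the same medium and strains, so those effects are part of what we want to measure.

The spots deliver liquid as well as cells, so should we add blank spots? Four 10 µL drops, 25 mm from the plug, are very unlikely to affect three weeks of growth. The yeast might act through nutrient depletion, acidity or volatiles held under the lid, but we don't need to separate those, because each would operate on the display plates too. Killed-yeast controls would therefore not change our choice.

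Our yeast also multiplies, so spots starting with 100 to a million cells may end up giving similar inhibition. If they do, the lowest tested dose is a perfectly usable answer. The fungus grows fairly slowly, but even if the controls reached the rim, every dose would share that reference and their order would hold. Days 7 and 14 will show us how the differences developed, and five plates per dose should be enough to choose among tenfold steps.

Lastly, could the fungus overcome the yeast later? On a living display it might, but ours are fixed and cast at three weeks, exactly the age at which we choose the dose.

We can be confident that this tests what the exhibit needs, so we'll run it as it stands.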